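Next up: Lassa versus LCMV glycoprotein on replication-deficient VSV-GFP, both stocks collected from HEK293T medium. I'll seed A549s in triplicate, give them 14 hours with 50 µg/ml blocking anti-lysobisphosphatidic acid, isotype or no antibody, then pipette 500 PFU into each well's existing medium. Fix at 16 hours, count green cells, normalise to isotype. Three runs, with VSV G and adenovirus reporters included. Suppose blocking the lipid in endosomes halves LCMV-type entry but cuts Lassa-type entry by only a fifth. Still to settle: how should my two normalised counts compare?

Because you add virus to the existing medium, the particles will meet 50 µg/ml antibody before they reach a cell. If it bound their envelopes and neutralised them, your counts would mix that effect with the endosomal block. The antibody is in vast excess, so what matters is whether the particles display its target. Lysobisphosphatidic acid is concentrated in the internal membranes of late endosomes and is scarce at the plasma membrane, where VSV buds. Your stocks may contain some exosomes carrying the lipid, but these should neither neutralise the virus nor use up much of that antibody.

To create the difference you expect, direct neutralisation would also have to remove over a third more of one pseudotype than the other, although both have the same core and producer cells and should have similar envelope lipids. That is unlikely. VSV G and the non-enveloped adenovirus help reveal broader effects, though a fall in VSV G alone would not prove neutralisation, since its entry can also depend on this lipid. Leaving the antibody in has the benefit of keeping the endosomes loaded during infection.

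The other question is whether green cells track entry proportionally. With 500 PFU on roughly ten thousand or more cells, the multiplicity is about 0.05 or lower, so very few cells receive two infectious particles. The virus cannot spread, and 16 hours is ample for GFP expression, so neither saturation nor secondary rounds should distort the ratios. Any difference in titre between the stocks cancels when you normalise each to its own isotype wells.

You should therefore see about 0.5 of isotype for LCMV and about 0.8 for Lassa, making the normalised Lassa count roughly 1.6 times higher. If an isotype well gives 500 green cells, that means about 250 and 400 respectively, with the no-antibody wells close to isotype.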